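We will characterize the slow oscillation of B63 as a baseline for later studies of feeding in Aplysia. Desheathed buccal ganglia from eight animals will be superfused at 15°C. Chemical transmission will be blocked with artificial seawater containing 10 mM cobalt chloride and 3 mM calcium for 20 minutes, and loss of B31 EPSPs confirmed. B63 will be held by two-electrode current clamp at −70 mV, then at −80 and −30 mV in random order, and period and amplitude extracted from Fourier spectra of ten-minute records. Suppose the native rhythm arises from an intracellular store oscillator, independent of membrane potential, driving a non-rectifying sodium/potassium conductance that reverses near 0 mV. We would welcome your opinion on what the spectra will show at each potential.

Current clamp sets the mean potential while leaving voltage free to oscillate. Here the store sets the timing, while driving force and input resistance set the amplitude. Cobalt could slowly deplete stores by restricting calcium entry, but stores largely recycle their calcium, and randomizing the test potentials keeps gradual drift from consistently favouring either.

The spectra should therefore peak at the same frequency at all three potentials. At constant input resistance, amplitude relative to −70 mV will be roughly 1.14 at −80 mV and 0.43 at −30 mV, or 1.3 and 0.18 in power. Potassium channels opening at −30 mV may shrink that peak further without shifting the period.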